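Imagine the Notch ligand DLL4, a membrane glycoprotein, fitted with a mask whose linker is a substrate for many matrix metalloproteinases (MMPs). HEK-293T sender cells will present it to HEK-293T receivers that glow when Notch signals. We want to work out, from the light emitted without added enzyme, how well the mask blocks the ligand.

Mock-subtracted light comes from imperfectly masked ligand plus cleaved ligand. HEK-293T's own MMPs can raise the second contribution to nearly unmasked levels, so light alone cannot grade the mask. A length-matched 3C protease linker removes that contribution.

Because labs' results differ, measure (undigested − mock)/(unmasked − mock) for both linkers at equal expression, confirming that digestion activates each. Two low values mean proceed, and two high values mean improve the mask. A high MMP value alone calls for marimastat and then, if too much persists, senders and receivers lacking MMP-2, -11, -15, -16 and -17.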